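An immunoblot for the lipid carrier ApoE is intended to report how much is present. With the antibody WUE-4, however, molecules bearing sialic acid read low until these sugars are removed, possibly because they screen the binding site. In general, a probe counts only molecules that offer it somewhere to attach.

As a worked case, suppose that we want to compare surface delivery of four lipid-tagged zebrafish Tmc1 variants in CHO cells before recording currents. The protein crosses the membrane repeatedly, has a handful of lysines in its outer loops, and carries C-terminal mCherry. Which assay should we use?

The customary assay attaches biotin to outer lysines, which thus correspond to the antibody's site. It largely misses surface mouse TMC1, probably because those residues are shielded, yet detects human TMC1 well. The fish protein might therefore look falsely retained, but relatives cannot settle this. Nor can shielding by a protein's own fold be digested away like sugar.

Inspect each construct's predicted structure, discounting lysines that are buried, salt-bridged or against the membrane. Use biotinylation only if exposed ones remain in all variants and a known surface-localised version labels well above an ER-retained control. Otherwise, quantify confocal overlap with a membrane marker such as EGFP-CAAX, and verify the best variants by plasma membrane fractionation.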